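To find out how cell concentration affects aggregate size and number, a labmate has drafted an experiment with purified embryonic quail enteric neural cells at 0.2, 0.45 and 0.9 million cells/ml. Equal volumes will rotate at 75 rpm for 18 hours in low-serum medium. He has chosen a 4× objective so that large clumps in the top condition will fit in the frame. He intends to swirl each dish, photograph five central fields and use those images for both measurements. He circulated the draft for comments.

Set up the imaging for small, very plentiful aggregates at 0.9 million cells/ml. The two lower densities should give similar diameters, and the highest should give smaller ones despite its more frequent collisions. Maturing aggregates acquire a poorly adhesive coat of crest cells. A crowded suspension may start many clusters that use up the free cells and then fail to merge, although that explanation is untested.

I would revise the draft as follows.

1. Set the concentrations once the cells have recovered from sorting. Use the same sorted fraction, speed and harvest time throughout, because neuron enrichment, fast rotation and longer culture all increase diameter.

2. Forecast numbers from the cell budget, as division is negligible. For equal volumes and packing, N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), where N is number, C is starting density, f is the fraction incorporated and d is diameter. If doubling from 0.45 to 0.9 cut diameters by a fifth at equal incorporation, there would be about four times as many aggregates.

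3. Replace that hypothetical fall with a pilot at 0.2 and 0.9. The evidence is from one laboratory, and the increase in number has not been quantified.

4. Try 20× phase contrast on the dense pilot. Divide at least 50 by the sparse pilot's aggregates per field to get the number of fields, which may well exceed five.

5. For diameters, allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl. For totals, tile the complete sample, since the centre does not represent it.

6. Define acceptable aggregates in advance and keep a separate tally of small or loose clusters. Ignoring them could erase the effect he wants to measure.

7. Confirm the pattern in independent preparations. If aggregates are smaller but their number rises only proportionally or less, check for death and unincorporated cells.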